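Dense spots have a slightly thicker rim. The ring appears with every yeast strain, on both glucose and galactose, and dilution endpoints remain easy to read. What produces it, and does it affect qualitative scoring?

The rim is normal and doesn't affect qualitative scoring. As the drop dries, liquid flows outward and deposits cells at its edge (the coffee ring effect). Those cells also have the best access to fresh nutrients, so they keep growing after the crowded center slows.

Carry on comparing dilution endpoints and colony size against controls on the same plate. For more even spots in a figure, let plates dry for a day or two at room temperature and spot 3 to 5 µL so that it soaks in quickly.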